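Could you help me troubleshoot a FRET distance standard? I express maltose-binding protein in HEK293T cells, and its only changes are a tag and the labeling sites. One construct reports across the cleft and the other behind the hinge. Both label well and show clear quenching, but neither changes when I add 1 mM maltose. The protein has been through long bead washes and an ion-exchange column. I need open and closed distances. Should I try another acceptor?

Keep the acceptor and change the pocket. Your protein is probably closed before you add anything. Wild-type MBP from these cells can apparently hold an endogenous ligand through both purification steps, even though maltose itself washes out readily. The evidence is slim, and glycogen is only a guess at the ligand, so begin with a check.

1. Compare your present distances with both crystal structures. If both pairs match the closed one, prebound ligand is the leading explanation.
2. Put W340A into both constructs. This is the step that should give you an open state.
3. Titrate each labeled mutant. Expect the Kd to rise from about 2 µM to 280 µM. By [L]/(Kd + [L]), your 1 mM gives just 78% occupancy, so move to 10 mM for 97%.
4. Read the donor with and without acceptor in both states, and correct against protein lacking the acceptor site.
5. Look for more quenching across the cleft and less behind the hinge. Once both changes plateau near their predicted sizes, you can report the buffer distances as open.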